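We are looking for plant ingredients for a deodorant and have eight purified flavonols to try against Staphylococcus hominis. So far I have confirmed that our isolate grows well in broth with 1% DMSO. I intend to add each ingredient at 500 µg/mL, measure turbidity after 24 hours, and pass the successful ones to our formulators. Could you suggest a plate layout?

Screening at one generous dose is common, but it assumes that whatever fails there also fails when diluted. Against S. aureus, some flavonols have a narrow effective band, and bacteria grow again at as little as twice the minimum inhibitory concentration. That evidence is limited and inconsistent across labs, so you will need to check whether S. hominis behaves similarly.

Give each ingredient one row. Fill columns 1–7 with doubling concentrations from 8 through 512 µg/mL, all in 1% DMSO. Keep the strongest wells, since some ingredients may need them. Use the remaining columns for solvent controls and sterile broth, and prepare an uninoculated twin plate to subtract color and sediment.

Score all seven doses individually. Retain an ingredient if any dose cuts corrected growth by at least half, and call it inactive in this range only if none does.

Where a stronger well grows more than a weaker one, rerun that row and log OD600 every hour for 24 hours. Give your formulators the confirmed effective range, including any upper limit, to retest in the product.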